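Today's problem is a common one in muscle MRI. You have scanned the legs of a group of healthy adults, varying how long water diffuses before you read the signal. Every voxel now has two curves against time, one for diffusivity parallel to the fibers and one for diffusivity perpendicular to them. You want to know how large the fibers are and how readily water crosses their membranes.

Your crucial choice in barrier modeling is the free diffusivity, D0. Equate it with the parallel value and you probably start too high, underestimating diameter and overestimating permeability. Let unconstrained fits to regionally averaged perpendicular curves tell you what fraction to use. Expect around 0.9 of mean parallel diffusivity above 50 ms, but check, because the evidence is narrow. Fix each person's D0 using that fraction, and keep the membrane time τ near regional values, typically 350–750 ms. Permeability, √(D0/(4τ)), is then largely something you chose. Nor does a lifelike diameter prove anything, since random parameters deliver those too.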